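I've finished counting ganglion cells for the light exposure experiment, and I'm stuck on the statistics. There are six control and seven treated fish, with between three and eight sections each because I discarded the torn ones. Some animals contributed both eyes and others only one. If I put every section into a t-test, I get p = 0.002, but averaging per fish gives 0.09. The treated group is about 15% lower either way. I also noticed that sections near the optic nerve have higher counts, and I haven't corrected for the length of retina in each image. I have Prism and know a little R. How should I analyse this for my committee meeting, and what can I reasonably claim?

Use the fish as your experimental unit, so n is six and seven. The p = 0.002 treats sections from one animal as independent and overstates the evidence. Of your two results, 0.09 is the defensible one, but fix the measurement before testing again.

- Trace the ganglion cell layer with Fiji's segmented line tool, ideally blind to group, and express counts per 100 µm.
- Record each section's distance from the optic nerve, or classify it as central or peripheral. Check whether position and discarded sections differ between groups, since either could create or hide a 15% difference.
- Using comparable regions, average within each eye and then within each fish, assuming both eyes had the same treatment.
- Run Welch's t-test in Prism. Plot all thirteen fish and report the difference with its 95% confidence interval.

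That is enough for the committee. If positions are unevenly sampled, a mixed model is better because it adjusts for them and handles unequal section numbers. With one row per section, load lmerTest in R and run:

`summary(lmer(density ~ treatment + position + (1 | fish/eye), data = d))`

Give every fish a unique ID, and simplify to `(1 | fish)` if the eye variance is zero. Choose your main analysis before seeing the new p-values, and show the other as a check.

For now, you can say: "Counts were about 15% lower in treated fish (six controls, seven treated, p = 0.09), before correction for retinal length and position." Those numbers imply a confidence interval from roughly 33% lower to 3% higher, so both a substantial reduction and no effect remain plausible. Lower counts alone also don't demonstrate cell death.

Bring a sample size estimate for a follow-up. At the current variability, 80% power for a 15% difference needs roughly 16 fish per group, possibly fewer after normalising. Plan it as an independent experiment, since adding fish until p passes 0.05 inflates false positives.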